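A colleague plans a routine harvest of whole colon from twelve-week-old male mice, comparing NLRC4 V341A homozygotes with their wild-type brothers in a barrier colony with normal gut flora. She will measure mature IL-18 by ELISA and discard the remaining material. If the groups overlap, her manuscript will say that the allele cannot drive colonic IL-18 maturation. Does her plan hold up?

Her conclusion would go too far. These mutants can resemble their brothers in colonized whole colon, yet show excess mature IL-18 when germ-free, where the wild-type baseline almost disappears. She should also assay serum and blot colonic epithelium, because circulating IL-18 and epithelial precursor are elevated in this line even with flora present.

If those alone differ and the manuscript hinges on maturation, she should compare both genotypes germ-free alongside colonized groups, reporting each separately. Otherwise, she should describe overlap as no detectable effect under her barrier housing.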